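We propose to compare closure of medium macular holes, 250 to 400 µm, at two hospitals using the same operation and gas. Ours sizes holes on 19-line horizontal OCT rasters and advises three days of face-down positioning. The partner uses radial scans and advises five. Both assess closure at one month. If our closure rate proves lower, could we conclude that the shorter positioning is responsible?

The two groups share a label, but enter it through different measurements. A method confined to one direction underestimates irregularly oriented ovals, whereas one that searches all directions finds their full span. Identical cutoffs then select different populations.

Your medium group will include holes that the partner would call large, and omit some at the bottom that it would call medium. Since larger holes generally close less readily, positioning could be blamed for a difference in starting size.

Minimum linear diameter is the narrowest gap along the widest meridian, and horizontal sections miss that meridian in about three quarters of cases. Please size holes identically at both sites, using about 24 radial sections centred on the hole. For eyes with only your raster, adding 45 to 50 µm gives a rough equivalent, so readings within about 40 µm below either cutoff more likely belong above it. Individual errors vary widely, so report raw value, scan mode and probable group together. Leave the partner's readings unadjusted, and see whether the closure difference survives regrouping.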